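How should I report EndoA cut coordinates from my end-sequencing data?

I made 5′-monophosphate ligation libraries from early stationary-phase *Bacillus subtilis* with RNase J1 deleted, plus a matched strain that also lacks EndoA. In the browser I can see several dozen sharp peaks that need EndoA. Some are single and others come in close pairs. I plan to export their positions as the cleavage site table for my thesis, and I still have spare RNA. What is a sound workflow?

**Best answer**

Move back two nucleotides from the first peak in each group, toward the transcript's 5′ end. That position is your candidate +1, and the cut lies just before it. In genome coordinates, subtract two on the plus strand and add two on the minus strand.

The reason is that EndoA generates a 5′-hydroxyl, which your adapter cannot join. What you captured are molecules that an unidentified activity has shortened by two nucleotides, leaving a monophosphate at +3. Exporting raw peaks would misplace the cuts, and repeated trimming means your pairs may be counted twice.

To turn candidates into supported sites, do the following.

1. Call peaks consistently. Use the count divided by the 90% winsorized mean of the following 50 nt, excluding the two adjacent positions. Start by requiring a ratio over 7.5 and over 10 reads per million coding-sequence reads.
2. Examine groups before collapsing them, and look for EndoA's motif at the proposed cut. A pyrimidine at +6 tends to go with peaks at +3 and +5, which could explain your pairs. Guanosine goes with +3 alone, and adenosine with extra shifts of at least 5 nt. Treat these as hints, since fragment stability may contribute.
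3. Use the spare RNA to see +1 directly, through end-enriched sequencing with cDNA circularization. Kinase treatment before ligation should reveal it too.
4. Find the upstream fragment's 3′ end in a mutant missing the four known 3′ exonucleases. Dephosphorylate first, because a 3′ or cyclic phosphate blocks ligation. Expect one fixed end touching +1, with a gap before your existing peaks. Software that demands abutting ligatable ends will discard these sites.
5. Normalize to local transcript abundance and verify that your EndoA deletion loses both +1 and the shifted ends.

Give observed peaks and inferred cuts separate columns. State that the trimmed fraction is unknown and that the offset may differ in wild type.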